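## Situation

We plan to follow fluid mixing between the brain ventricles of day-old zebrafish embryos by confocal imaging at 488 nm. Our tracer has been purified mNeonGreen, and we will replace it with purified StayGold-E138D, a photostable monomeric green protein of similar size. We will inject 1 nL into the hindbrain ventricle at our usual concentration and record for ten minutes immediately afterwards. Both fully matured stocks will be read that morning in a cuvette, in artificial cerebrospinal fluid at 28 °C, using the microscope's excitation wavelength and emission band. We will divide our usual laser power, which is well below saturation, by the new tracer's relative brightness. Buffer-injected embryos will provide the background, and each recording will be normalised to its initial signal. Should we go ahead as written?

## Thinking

The power adjustment assumes that signal scales with brightness times illumination, which holds well below saturation. If the new protein reads 1.5 times brighter, two thirds of the power returns the same photon count. So I need to ask whether the cuvette ratio will carry over to the ventricle.

From memory, StayGold absorbs and emits at somewhat shorter wavelengths than mNeonGreen, so catalogue brightness would mislead me. Reading at 488 nm through the actual emission band already accounts for that. Salt, pH and temperature could affect the proteins differently, but artificial cerebrospinal fluid at 28 °C is a fair match to the extracellular space they will occupy. Both stocks are fully matured, so no fluorescence should develop during recording. A very concentrated cuvette sample could absorb its own light, but these are routine readings in buffer, and even a 30 percent error in the ratio would shift shot noise by only about 15 percent. The scale factor itself cancels on normalisation.

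Could the tracer move differently? A protein this size diffuses at roughly 100 square micrometres per second, covering about 350 micrometres along one axis in ten minutes. Diffusion will therefore contribute alongside flow, but equally for two similarly sized monomers. A nanolitre is substantial for these ventricles and may push fluid forward initially, yet the injection volume and concentration are the usual ones, so the swap adds no new disturbance. Degradation and uptake should mostly take hours, leaving little loss within ten minutes.

Bleaching could imitate dilution, and normalising to the start would not remove it. Here, though, I am moving to a more photostable protein at comparable emitted signal, so that error should shrink. Tissue autofluorescence will change with laser power, but the buffer-injected embryos supply that background, and this bright tracer should sit well above it.

None of these possibilities survives as a reason to alter the design. I am fairly confident that the replacement will report mixing at least as well as the old tracer, and I would go ahead as written.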